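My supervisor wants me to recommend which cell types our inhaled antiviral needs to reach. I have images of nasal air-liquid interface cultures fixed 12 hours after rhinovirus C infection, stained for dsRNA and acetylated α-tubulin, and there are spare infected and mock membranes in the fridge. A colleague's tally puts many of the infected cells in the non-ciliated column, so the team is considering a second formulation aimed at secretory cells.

That column may contain ciliated cells. By 12 hours, infection can disperse their apical tubulin while the lineage marker FOXJ1 remains. Before recommending another formulation, I will stain the spares for FOXJ1, dsRNA, tubulin and nuclei, count infected FOXJ1-positive cells as ciliated regardless of tufts, and record cilia separately. Then I will recalculate each donor's ciliated share of infected cells. Other labs' results are mixed, so I will check that FOXJ1-positive cells lack tufts more often when infected than in neighboring uninfected cells or mocks.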